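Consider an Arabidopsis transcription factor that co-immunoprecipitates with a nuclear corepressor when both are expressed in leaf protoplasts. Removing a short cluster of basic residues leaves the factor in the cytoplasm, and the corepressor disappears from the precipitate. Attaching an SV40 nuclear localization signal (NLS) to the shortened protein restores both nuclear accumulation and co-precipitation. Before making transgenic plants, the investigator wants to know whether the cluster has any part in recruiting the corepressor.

Such data can arise in two ways. The cluster may simply deliver the factor to the compartment where its partner lives. Alternatively, it may also support binding, and the added NLS, itself a short basic stretch, may take over both tasks. Rescue is expected in either case. Placing the new signal far from the deletion does not exclude substitution, so the two functions must be separated within the native cluster.

1. Align the cluster with the four-residue core of a classical monopartite NLS. Importin depends on basic residues at positions one, two and four, and is most tolerant at position three. For a bipartite or nonclassical signal, first establish which positions import can spare.
2. In the full-length factor, change position three alone and add no other NLS. Make an alanine mutant and a milder one. If a nuclear paralog binds the corepressor poorly, borrow the third residue of its signal.
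3. Image each mutant to verify that it is nuclear. Then compare its co-immunoprecipitation with those of wild type and the deletion, checking that input levels are similar.
4. Convert the poorly binding paralog's own NLS into the factor's motif, confirm that localization is unchanged, and test for association. Try every candidate site, because an adjacent folded domain may block access.

The decisive observation is a point mutant that stays nuclear but loses the corepressor. This implicates the cluster beyond import, despite the rescue. A gain in the paralog adds support, although failure to gain says little. If the point mutants still associate, only those substitutions have been shown to be tolerated, since the basic residues might serve both functions. With rescue alone, report the binding role as unresolved.

The evidence for this approach is narrow. Substitution by the added signal is an untested explanation, and how often rescue misleads is unknown. Flanking regions may also contribute, and these assays establish neither direct contact nor importance in the intact plant.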